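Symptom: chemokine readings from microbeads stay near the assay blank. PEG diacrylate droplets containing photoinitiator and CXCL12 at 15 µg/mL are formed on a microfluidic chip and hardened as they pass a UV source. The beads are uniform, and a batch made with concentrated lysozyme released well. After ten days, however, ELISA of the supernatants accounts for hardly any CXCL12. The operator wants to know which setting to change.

Suspect the cure. Radicals probably damage or tether enough protein to exhaust a dilute cargo without noticeably affecting a concentrated one, so looser beads are unlikely to help. Check by assaying CXCL12 illuminated with and without initiator.

Make protein-free beads containing 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows the escape of cationic proteins. Wash thoroughly, sterilise and rinse, then soak in five bead volumes of 2 µg/mL chemokine for 24 hours at 37 °C. Weeks of release are established only for IL-4 in vitro, so measure duration and activity for your beads.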